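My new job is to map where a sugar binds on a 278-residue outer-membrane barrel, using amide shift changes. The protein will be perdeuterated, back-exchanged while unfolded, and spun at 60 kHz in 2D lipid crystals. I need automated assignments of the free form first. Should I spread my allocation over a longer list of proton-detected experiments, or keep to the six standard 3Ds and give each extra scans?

The usual fear is that buried amides will stay deuterated, but exchange in the unfolded state should take care of that. What bothers me is having to rebuild a long chain from matches that may not be unique. When several candidates fit equally well, repeating the observation just shows the same tie more clearly.

In my case, carbons get bundled by their amide peak, and bundles get joined by similar carbon shifts. With 278 residues, both operations are probably ambiguous, which extra scans wouldn't cure. I might have only a quarter of the sequence assigned. The sugar could then move a dozen anonymous peaks, and I'd draw the site around the few I could name.

So I'll take the longer list, meaning all six plus one complete linking pair. That can roughly double coverage, though the evidence is narrow and doesn't establish the gain for equal instrument time. I'll start with (H)CANH and short trials to see what fits. If there is enough signal, I'll add the 4D CO/CA pair, (H)COCANH and (H)(CO)CACONH, with nonuniform sampling. Failing that, I'll link through nitrogen with (H)N(CA)(CO)NH and (H)N(CO)(CA)NH. More spectra are unlikely to add much, so I'll then check and extend the stretches by hand before mapping any shift changes.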